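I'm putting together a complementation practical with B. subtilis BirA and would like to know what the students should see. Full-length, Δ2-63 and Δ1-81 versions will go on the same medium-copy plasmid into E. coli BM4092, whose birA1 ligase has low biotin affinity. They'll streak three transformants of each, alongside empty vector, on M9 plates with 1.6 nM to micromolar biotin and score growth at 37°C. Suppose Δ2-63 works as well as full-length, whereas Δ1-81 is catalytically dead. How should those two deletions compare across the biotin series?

The host's own ligase sets the baseline here. Because birA1 has poor biotin affinity, enough biotin will rescue it without help from the plasmid. Could that make a deletion look active? At micromolar biotin it certainly could, but to spoil the comparison it would also have to support good growth at 1.6 nM, roughly a thousandfold lower. That is where this mutant struggles, while a sound ligase expressed from perhaps 15 to 30 plasmid copies should cope. The empty vector also shows the host's contribution on every plate, and catalytically dead Δ1-81 should add nothing to it.

I also checked whether the lowest plate might simply run out of biotin. At 1.6 nM, 25 mL of agar holds 40 pmol, or about 2 × 10^13 molecules. Allowing roughly a thousand to a few thousand per cell, that supports something like 10^10 cells. Crowded streaks may be thin, but visible colonies need only about 10^6 to 10^7 cells each. Conversely, biotin carried over from rich medium may give a noncomplemented strain a few divisions, against the twenty or so needed to form a colony. That could produce a haze at the start of a streak, so have students streak lightly and score isolated colonies.

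They should see Δ2-63 grow like full-length throughout the series, including at 1.6 nM, where colonies may be smaller. Δ1-81 should track the empty vector, with little or no growth at the lowest concentrations, then improving growth as biotin rescues the host enzyme, probably somewhere in the tens to hundreds of nanomolar. At micromolar biotin, both deletions should grow and look much alike. Score at about one and two days, using the low-biotin plates to show complementation and the high-biotin plates to show that the Δ1-81 transformants are viable.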